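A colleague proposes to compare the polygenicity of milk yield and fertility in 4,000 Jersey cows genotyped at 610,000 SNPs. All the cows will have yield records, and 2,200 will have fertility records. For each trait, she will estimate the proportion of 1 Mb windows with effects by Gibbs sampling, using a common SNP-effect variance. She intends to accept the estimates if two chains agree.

Agreement is too weak a test, as both chains can settle on an inflated proportion. Around 150 SNPs per record is enough for this model to include almost every window in simulated cattle with only a tenth causal. The extra windows might be borrowing signal from linked neighbours, though the better bet is that they fit residual noise. Her two traits could thus look equally polygenic while differing greatly. Window-specific variances would mostly reproduce her starting values.

She should simulate known proportions separately for each trait, matching its heritability and recorded cows. She should then run the common-variance model from 0.04 and 0.4 on the full array and on 50,000 evenly spaced SNPs. On the latter, SNPs in an included window of m markers get probability 10/m, capped at one. Fertility needs particular attention, since fewer records can bring inflation back after thinning.

Where thinning alone passes, fixing its estimate at full density is worth attempting, checked against simulated runs using the true proportion.

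I recommend comparing estimates only if each trait has a passing panel, and otherwise reporting across assumed proportions.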